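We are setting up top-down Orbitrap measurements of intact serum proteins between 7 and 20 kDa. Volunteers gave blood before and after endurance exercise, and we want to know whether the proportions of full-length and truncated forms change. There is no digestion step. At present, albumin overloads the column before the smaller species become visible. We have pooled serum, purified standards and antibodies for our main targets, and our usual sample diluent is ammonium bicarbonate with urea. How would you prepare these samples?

Use pure water as the diluent and precipitate with 60% acetonitrile. Abundant serum proteins come out between roughly 50% and 60%, while small ones can stay dissolved slightly beyond that. Salt lowers the percentage at which the small ones precipitate, closing the gap you need. Ammonium bicarbonate is untested here, but treat it as suspect. Leave out urea because acetonitrile already partly denatures proteins, and urea may hold albumin in solution. A gentler 50% would also leave more albumin on your column.

1. Dilute 50 µL of pooled serum with 50 µL of water.
2. Mix in 150 µL of acetonitrile. For another final fraction f, use the aqueous volume multiplied by f/(1 − f).
3. Sonicate in a 20 °C bath for 10 minutes.
4. Centrifuge for 10 minutes at 12,000 × g, and save both fractions.
5. Vacuum-dry the supernatant and redissolve it in your LC loading solvent.
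6. Repeat from 45% to 70% in five-point increments. Serum contributes its own salt, and the support for this window is qualitative, so confirm it at your dilution.
7. Examine both fractions by stained gel and by immunoblot for each target. A gel free of albumin says nothing about target loss.
8. Select the lowest percentage that removes albumin and retains the targets. If none qualifies, dilute with more water before reducing the percentage.
9. Spike equal amounts of intact standards into serum before precipitation and into separate supernatants afterwards. Subtract the unspiked signal from each, then divide the first by the second to obtain recovery.
10. Process the volunteers' samples under the chosen conditions, including replicate preparations of the pool.

Check full-length and truncated forms separately wherever you have standards, since unequal recovery would distort their proportions. Compare any exercise effect with the scatter among your replicates, and do not extend this preparation to proteins much above 30 kDa.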